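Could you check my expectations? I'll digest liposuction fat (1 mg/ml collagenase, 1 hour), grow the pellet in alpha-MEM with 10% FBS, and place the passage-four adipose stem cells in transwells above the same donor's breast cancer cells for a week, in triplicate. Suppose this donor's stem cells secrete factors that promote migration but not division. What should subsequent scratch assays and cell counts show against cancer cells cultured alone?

My first thought is about what else comes down in that pellet, since blood-lineage and endothelial cells will accompany the stem cells. To mislead me, they would have to persist in numbers sufficient to rival the stem cells' secretions. But most blood cells wash away, macrophages barely expand, and endothelial cells fare poorly in alpha-MEM with serum and no added growth factors. By passage four I'd expect a few percent at most, too few to be a likely explanation.

I also wonder whether the effect could fade once the inserts come out. The cancer cells will have had a week of continuous exposure, though, and the resulting changes in motility should generally outlast a scratch assay begun promptly and read over roughly a day. A long recovery in fresh medium could weaken the difference, but nothing in the plan calls for one.

So I'd expect the co-cultured cancer cells to close the scratch faster than those grown alone, leaving a smaller gap at matched times, while cell counts should be about the same in both groups. With similar starting confluence, those unchanged counts would support reading the faster closure as increased migration, driven by soluble factors crossing the membrane.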